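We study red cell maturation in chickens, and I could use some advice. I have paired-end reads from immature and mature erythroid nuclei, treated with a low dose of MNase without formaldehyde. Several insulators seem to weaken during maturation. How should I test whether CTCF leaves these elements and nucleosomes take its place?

Most pipelines call 130–200 bp a nucleosome and anything under 100 bp a factor, which could confuse the very states you want to distinguish. With your preparation, occupied CTCF sites may produce fragments around 122–137 bp and appear nucleosome-covered already.

Build your nucleosome profiles from linker-bearing fragments of 162–188 bp instead, leaving out the familiar 147 bp class. Give the 122–137 bp fragments their own profile. Evidence across laboratories is inconsistent, so verify the ranges in chicken: plot size against distance from the motif at the more strongly bound stage, and keep the nucleosome minimum beyond the central cloud. Then hold the ranges fixed across equally digested samples.

Replacement would predict a weaker short-fragment peak, disordered arrays and long fragments moving over the motif. A fading peak between intact arrays need not mean CTCF has gone, because fragile nucleosomes may contribute to it. Before drawing either conclusion, do CTCF ChIP in both populations and H3 ChIP at low and higher MNase doses. Central H3 that declines at the higher dose points to fragile nucleosomes.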